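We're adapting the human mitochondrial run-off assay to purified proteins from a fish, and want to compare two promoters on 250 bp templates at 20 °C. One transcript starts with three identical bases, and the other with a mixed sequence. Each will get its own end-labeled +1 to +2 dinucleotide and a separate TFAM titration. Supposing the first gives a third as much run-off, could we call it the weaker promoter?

Not from that alone, because you change the primer whenever you change the promoter. Very short primers can differ in usefulness in ways that complementarity doesn't reveal, and those differences end up in the apparent promoter strength.

Your first start site resembles human LSP, where the dinucleotide slips on the repeat or forms a dead-end product. If your polymerase does likewise, you would be ranking that promoter too low. This is only a suspicion for a fish enzyme, particularly as the human enzyme's preferences are unexplained.

In the human system, the right choice is the 5′-phosphorylated +1 to +3 trimer, homopolymer though it is. Shifting it to end on the first different base gives a poor primer. So test +1 to +3 trimers beside your dinucleotides. At the repetitive start, supply only the repeated nucleotide, where a ladder would indicate slippage. Separately, supply only the +4 nucleotide, which should lengthen the trimer by one base. Then confirm full-length RNA at both promoters with all four NTPs, and compare yields only with validated primers titrated to plateau.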